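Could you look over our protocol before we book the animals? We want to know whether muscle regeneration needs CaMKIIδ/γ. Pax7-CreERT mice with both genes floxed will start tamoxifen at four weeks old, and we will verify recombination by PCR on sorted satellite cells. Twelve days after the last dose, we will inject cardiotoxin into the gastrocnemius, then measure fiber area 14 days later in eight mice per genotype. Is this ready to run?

Your plan stops the supply of something and then treats it as absent. Whatever activity survives a shutdown may still do the job, making that activity look unnecessary. Bacterial engineers meet this with T7 promoters, which keep expressing under saturating repressor, so models that assume silence overestimate repression.

Your remainder would be kinase made before deletion, which PCR cannot see. Existing fibers also keep their intact genes. Repair would probably begin with CaMKII available, pushing you toward "no effect".

Waiting longer is unreliable, because preliminary evidence indicates that CaMKII can last at least three months in quiescent satellite cells. Add a preparatory injury, which should dilute it through cell division and rebuild fibers with knockout nuclei.

Give all genotypes tamoxifen on six consecutive days, then weekly until week 8. Inject cardiotoxin at that point and allow eight weeks of regeneration. At week 16, isolate myoblasts from the injured muscle of a separate cohort and blot for CaMKII against controls. Once loss is confirmed, reinjure the same muscle in the remaining mice and measure fiber area 14 days later.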